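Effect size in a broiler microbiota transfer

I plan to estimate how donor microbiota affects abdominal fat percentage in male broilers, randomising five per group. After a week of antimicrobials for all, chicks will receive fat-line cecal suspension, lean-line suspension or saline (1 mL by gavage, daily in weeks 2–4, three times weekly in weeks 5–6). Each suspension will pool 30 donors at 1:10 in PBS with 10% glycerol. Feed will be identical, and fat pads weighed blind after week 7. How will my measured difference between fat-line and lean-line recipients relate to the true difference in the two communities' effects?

A randomised transfer experiment estimates the difference between two inocula by giving them to otherwise similarly treated birds. Anything that shifts fat deposition equally in both recipient groups drops out when their means are subtracted.

About 27 gavages over five weeks could cause some stress or alter feeding. However, fat-line and lean-line recipients have the same handling, volume, glycerol, antimicrobial pretreatment and feed. To distort their difference, handling would have to change the response to one community substantially more than the response to the other. A brief 1 mL gavage is a minor procedure for a rapidly growing broiler, and nothing here suggests such an interaction. The saline group does not enter this subtraction, and blind weighing guards against biased measurement.

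What remains is ordinary sampling error. If the standard deviation of abdominal fat is roughly 0.3–0.4 percentage points, five birds per group give a standard error for the difference of about 0.2–0.25 points and a 95% confidence interval of roughly ±0.5 points. That error can fall in either direction.

Your measured difference should therefore be an approximately unbiased, though imprecise, estimate of the true difference between these two pooled communities' effects. The gavage routine should neither inflate nor shrink it systematically, so report the difference in means with its confidence interval.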